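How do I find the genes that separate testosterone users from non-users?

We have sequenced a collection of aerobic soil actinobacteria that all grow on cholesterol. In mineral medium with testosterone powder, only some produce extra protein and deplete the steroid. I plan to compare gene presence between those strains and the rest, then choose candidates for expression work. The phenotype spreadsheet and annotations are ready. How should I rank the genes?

Best answer: Verify your non-users first, because every ranking depends on those labels. A strain that only needs a carrier will put working testosterone genes into your negative group, making the right candidates look irrelevant. Growth on cholesterol offers no reassurance, even though testosterone is more soluble.

Keep powder alone as a reference, and retest each negative with methyl-β-cyclodextrin and with tyloxapol in separate cultures. A strain may respond to only one. Try 0.5 mM testosterone with 1% cyclodextrin or 0.1% tyloxapol, provided the strain tolerates them on a familiar substrate.

For each condition, subtract the protein of a steroid-free culture and calculate depletion from whole-culture extracts as 1 − (culture testosterone ÷ uninoculated testosterone). Reproducible growth plus depletion in any condition makes a user. Repeat remaining negatives all three ways with extra substrate, and classify removal or transformation without demonstrated steroid-supported growth separately.

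Include strains lacking the expected gene cluster, since annotations can miss real abilities. Too few strains have been examined to predict how many labels will move. Once yours are settled, rank genes by their association with the corrected groups.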